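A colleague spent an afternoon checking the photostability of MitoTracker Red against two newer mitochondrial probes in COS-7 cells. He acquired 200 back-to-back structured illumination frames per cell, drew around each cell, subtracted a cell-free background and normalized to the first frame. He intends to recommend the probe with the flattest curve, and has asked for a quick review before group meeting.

The flattest curve could belong to the leakiest probe. Dye released during illumination can light up the endoplasmic reticulum, propping up or initially lifting the cell average despite background correction.

Before recommending anything, he should threshold mitochondria anew per frame, check that reticulum is excluded, and repeat his calculation within those masks on averaged raw images. He should show both curves and rank by frames to 20% mitochondrial loss, confirming that small threshold adjustments leave the order intact. The cytoplasm-to-mitochondria intensity ratio and time to 25% widening belong in separate plots.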